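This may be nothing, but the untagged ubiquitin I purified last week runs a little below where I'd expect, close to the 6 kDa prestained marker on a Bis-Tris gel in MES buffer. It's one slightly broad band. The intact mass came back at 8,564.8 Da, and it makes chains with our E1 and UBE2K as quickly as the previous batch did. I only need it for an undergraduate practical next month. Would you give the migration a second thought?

No, I wouldn't. Your intact mass matches the expected average mass of unmodified human ubiquitin, and the protein builds chains as quickly as the previous batch. Together, those results show that it is full length, with the intact C-terminus needed for activation by E1.

Ubiquitin commonly runs a little below its true size on Bis-Tris gels in MES. Small proteins don't always bind SDS in proportion to their mass, and prestained markers give only approximate sizes that vary with the buffer system. A slightly broad band is also normal, since small proteins diffuse readily during running and staining.

Go ahead and freeze it in aliquots sized for the practical. It's worth noting in the handout that free ubiquitin runs near the 6 kDa marker, and including a lane without ATP so the students can identify the starting material.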